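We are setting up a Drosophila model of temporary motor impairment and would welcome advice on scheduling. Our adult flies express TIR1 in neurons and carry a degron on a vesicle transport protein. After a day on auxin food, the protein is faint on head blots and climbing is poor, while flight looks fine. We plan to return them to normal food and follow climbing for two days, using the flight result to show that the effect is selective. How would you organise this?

Start by finding out when climbing and flight each decline in flies kept continuously on auxin. A behaviour can persist long after the protein has gone, so your flight test may simply have come too early. Sample from about 1 to 24 hours, then continue for several days, since flight is still intact at one day. Stagger the starts so that flies are equally old when tested. Flight's greater energy demand does not mean it must fail first, and larval timings will not predict adult ones.

Then set your one-day feed against those onsets. If flight takes longer than that to decline, a normal result at the food change is expected and does not establish selectivity.

Next, run head blots during withdrawal for every feeding duration you are considering. Protein may remain scarce for days, particularly after longer exposures. For a reversible model, pick the shortest feed that impairs climbing.

Add the time spent depleted on normal food to the time spent depleted on auxin. If the sum exceeds flight's delay, your flies could lose flight just as their climbing improves. Following climbing alone would have you declare them recovered.

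For that reason, test both behaviours at withdrawal and 24 and 48 hours afterwards, going longer if the onset series warrants it. Use untreated flies of matching age and sex. Record whether each behaviour stays normal, improves, stays impaired or declines late.

Also compare tagged flies with and without TIR1 on normal food. A deficit there suggests background degradation and may point to a behaviour vulnerable to lengthy partial depletion.

If flight does fail while protein is only partly restored, avoid concluding that the neurons are permanently damaged. Flight may just require more protein than climbing. I am extrapolating from one motor protein in worms, so let your own onset curves and blots set the final schedule.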